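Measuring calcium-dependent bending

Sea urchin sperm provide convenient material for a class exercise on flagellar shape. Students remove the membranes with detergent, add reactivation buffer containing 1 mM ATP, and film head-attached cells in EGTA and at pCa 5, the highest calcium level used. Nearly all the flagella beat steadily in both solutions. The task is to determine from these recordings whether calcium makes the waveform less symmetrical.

ATP needs lowering when it combines with calcium to suppress reactivation, as can happen in zebrafish sperm at well below millimolar levels. Here, almost every flagellum beats at the highest calcium concentration, so the standard recipe should be kept.

Trace at least five frames through one cycle of each flagellum. Pool the tangent angles, and fit θ(s) = κs + b against arc length s. After confirming that the residuals oscillate symmetrically, compare |κ| between solutions. Larger values indicate greater asymmetry. State the fraction beating with each result.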